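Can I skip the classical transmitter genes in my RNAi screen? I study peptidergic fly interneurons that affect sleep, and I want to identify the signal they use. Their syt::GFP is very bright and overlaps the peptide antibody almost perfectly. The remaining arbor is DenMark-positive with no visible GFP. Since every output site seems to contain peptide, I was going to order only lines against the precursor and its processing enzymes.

Keep the transmitter genes. Near-perfect overlap is also what you would see if syt::GFP mostly labeled dense-core vesicles, leaving clear-vesicle synapses in the DenMark arbor invisible. Its brightness at peptide stores cannot exclude that. Image nsyb::GFP with your antibody and look for peptide-free puncta in that arbor, then verify output contacts by serial-section immunogold electron microscopy. This bias is inferred from staining in only one neuron class, so your cells could still be polarized. With your present images, however, synaptic output from that arbor is an open question.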